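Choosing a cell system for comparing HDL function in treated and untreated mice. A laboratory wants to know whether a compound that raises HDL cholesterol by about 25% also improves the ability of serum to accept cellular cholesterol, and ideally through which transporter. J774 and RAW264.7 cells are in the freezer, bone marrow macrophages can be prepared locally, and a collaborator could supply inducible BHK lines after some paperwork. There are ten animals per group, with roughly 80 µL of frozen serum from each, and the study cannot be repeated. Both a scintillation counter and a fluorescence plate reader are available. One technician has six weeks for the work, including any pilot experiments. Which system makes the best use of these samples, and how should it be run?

Use J774 cells with and without cAMP, labelled with tritiated cholesterol. This gives overall efflux capacity from very little serum. The ABCA1 estimate will be rougher, because with apoB-depleted mouse serum cAMP may add only about one percentage point, a tenth of the total. RAW264.7 cells are the fallback if induction is poor, while marrow macrophages add variability and BODIPY-cholesterol favours ABCA1, potentially missing a benefit from larger HDL.

Spend two weeks piloting with spare mouse serum. In 96-well plates, label with 2 µCi/mL for 24 hours, then incubate overnight with or without 0.3 mM CPT-cAMP. Confirm a severalfold increase in efflux to apoA-I at 10 µg/mL, and choose a serum dose below saturation. Measure the cAMP increment with serum and its scatter, to see whether ten mice per group could reveal a change in it.

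Thaw each study sample once and aliquot it. For each of two independent runs, mix 25 µL with 10 µL of 20% PEG 6000, leave for 20 minutes and spin cold at 10,000 g for 30 minutes. At 2.8% supernatant in 100 µL, triplicates of both conditions need about 17 µL. Measure four-hour efflux, balancing groups across plates and including blanks and a reference pool. Compare equal serum volumes, with the mouse as the experimental unit and total efflux as the primary endpoint.

That leaves about 30 µL per animal, and time for a repeat. Start the BHK paperwork now, since inducible ABCA1 and ABCG1 lines are better for assigning a transporter. They would merit the reserve if the cAMP increment is too small to compare, or if the gain appears in unstimulated efflux, which J774 cells cannot resolve into ABCG1, SR-BI and diffusion.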